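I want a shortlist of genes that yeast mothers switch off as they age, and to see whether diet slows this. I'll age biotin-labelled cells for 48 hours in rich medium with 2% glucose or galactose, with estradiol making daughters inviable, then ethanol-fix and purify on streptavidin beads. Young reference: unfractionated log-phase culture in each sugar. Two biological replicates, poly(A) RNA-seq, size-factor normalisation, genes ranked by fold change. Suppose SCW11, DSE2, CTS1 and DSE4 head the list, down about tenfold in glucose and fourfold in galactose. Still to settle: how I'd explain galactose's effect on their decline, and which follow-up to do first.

SCW11, DSE2, CTS1 and DSE4 are all Ace2 targets, expressed in newborn daughters for cell separation. Roughly half of a log-phase culture consists of daughters that have not yet divided, whereas the beads select mothers. These transcripts would therefore plummet even in young purified mothers, and their fall is no evidence of a switch-off with age.

Tenfold versus fourfold cannot be read as galactose slowing ageing either. The sugars may give different daughter contributions to the reference, or different carryover of arrested daughters on the beads. With equal baselines, residual daughter signals of 10% and 25% would produce the whole result. Neither size-factor normalisation nor extra replicates would correct that.

The first follow-up is a matched young-mother reference in each sugar: label, grow for a few divisions, then fix and purify identically. I will count bud scars in all preparations to check purity and age, then rerank old against young mothers and test the age-by-diet interaction. These four genes come off the shortlist and serve as indicators of daughter contamination.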